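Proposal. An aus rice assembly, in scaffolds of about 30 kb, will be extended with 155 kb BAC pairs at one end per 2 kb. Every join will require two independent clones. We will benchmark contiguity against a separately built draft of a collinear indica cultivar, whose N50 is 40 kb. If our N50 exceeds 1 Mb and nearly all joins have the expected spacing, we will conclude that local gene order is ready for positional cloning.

Review. Many referees would ask about chimeric BACs, but requiring two independent clones is a reasonable defense.

The weakness is that fine order is being inferred from coarse connections. When connections extend several times the length of the parts, a chain can be long and internally consistent while omitting most of the parts along its route. The omitted ones build chains of their own, interlaced with the first.

In this design, linked scaffolds lie about five positions apart. Even an end every 2 kb cannot be depended on to gather those between them. N50 includes the resulting gaps, and correct spacing shows only that the linked scaffolds are the right distance apart. Both criteria could be met by a badly inflated assembly, in which someone listing candidates across an interval would miss genes filed on another super-scaffold.

The applicants should link at the intermediate scale first, and their benchmark offers a way without new data. Although scarcely more contiguous than their own scaffolds, it will cross many of their breaks. They should chain alignment hits into unique anchors and join scaffolds found consecutively on one indica scaffold, retaining the rule of two pieces of evidence. Order, orientation and approximate gaps may be borrowed, but bases may not. BAC pairs should follow, and any claim about gene order should wait until the span matches the expected genome size and genetic markers support collinearity.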